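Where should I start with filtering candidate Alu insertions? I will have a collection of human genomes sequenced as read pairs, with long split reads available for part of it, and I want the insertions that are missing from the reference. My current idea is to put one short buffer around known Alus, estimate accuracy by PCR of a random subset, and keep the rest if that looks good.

That would leave two sources of error. Human candidates near 7SL RNA annotations are often false, and a random subset easily misses so small a group. The evidence is PCR of gene-interrupting candidates, without a matched comparison. Read pairs flanking reference Alus also imitate insertions, to judge from inspected alignments rather than measured error rates.

For pairs, widen your buffer to one library fragment length, and demand at least two fragments, pooled over samples, at each of the 5′ and 3′ breakpoints. For long split reads, which cross the junction directly, drop the buffer and demand one fragment across either breakpoint. Combine calls within 100 bp, keeping split-read coordinates.

Then remove all candidates within 200 bp of 7SL. It needs its own track because RepeatMasker labels it srpRNA. Few candidates go at this step, though the cost of these starting widths in real insertions is unknown.

Keep the remainder as your catalog, and send gene-interrupting candidates for PCR as a separate batch alongside the random subset.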